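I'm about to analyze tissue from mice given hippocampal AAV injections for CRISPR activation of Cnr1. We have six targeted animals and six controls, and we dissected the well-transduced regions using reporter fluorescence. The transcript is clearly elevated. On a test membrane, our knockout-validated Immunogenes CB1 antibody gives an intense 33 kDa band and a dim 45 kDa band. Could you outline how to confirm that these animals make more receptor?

Commit to the ~45 kDa band as your main endpoint, and quantify ~33 kDa separately. Activation can lift the dim band two- to fivefold in culture, though you should expect nearer a doubling in tissue. The intense band usually holds steady, so using it, or the combined signal, could bury your effect. Disappearing in a knockout does not mean a band will follow increased expression.

1. Dilute a lysate serially to find linear conditions for each band, with two exposures if needed.
2. Correct each band for loading in every animal, then divide by the control animals' average for that same band.
3. Present both ratios under their apparent masses, since neither band's identity is established.
4. Check that protein and transcript agree in direction, allowing their sizes to differ.
5. Test the conclusion with another CB1 antibody, or look for stronger agonist-induced synaptic suppression in slices.

Keep that last step in your schedule. Support for this pattern is narrow and experience elsewhere is mixed, so it needs checking in your mice.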